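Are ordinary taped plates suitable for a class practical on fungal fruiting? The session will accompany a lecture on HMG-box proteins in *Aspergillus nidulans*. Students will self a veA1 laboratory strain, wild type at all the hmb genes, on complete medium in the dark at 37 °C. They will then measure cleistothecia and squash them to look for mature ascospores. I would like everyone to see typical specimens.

Yes, they are suitable. You would need a different setup if the class were selfing an hmbB deletion, which gives only barren or small, spore-poor cleistothecia on standard plates and a few full-sized ones on deep, unsealed agar. Your strain has intact hmbB, and veA1 by itself does not create that problem. It forms normal cleistothecia containing mature ascospores on taped plates, so there is no need for extra medium. Pour your usual volume, tape the dishes and run the practical as planned.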